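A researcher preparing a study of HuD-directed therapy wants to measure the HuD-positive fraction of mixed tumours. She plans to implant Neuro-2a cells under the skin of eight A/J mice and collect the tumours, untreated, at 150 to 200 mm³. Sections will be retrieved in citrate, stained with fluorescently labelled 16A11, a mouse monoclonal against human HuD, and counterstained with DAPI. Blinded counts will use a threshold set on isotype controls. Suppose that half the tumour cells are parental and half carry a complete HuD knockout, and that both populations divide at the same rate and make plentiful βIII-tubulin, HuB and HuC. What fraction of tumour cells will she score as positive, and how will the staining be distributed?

The true HuD-positive fraction is about 50%, since the two populations start equal and divide equally. If the count came out wrong despite clean isotype controls, the fault would most likely lie in what the antibody specifically binds, which an isotype cannot test.

Although 16A11 was raised against HuD, it recognizes an epitope shared with HuB and HuC, including the mouse proteins, and is routinely used as a general neuronal Hu marker. The knockout cells make both relatives plentifully. They would score negative only if removing HuD dropped their total signal to isotype background, which is very unlikely. Endogenous mouse immunoglobulin is a minor concern, because the directly labelled antibody needs no anti-mouse secondary.

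She will therefore score nearly 100% of viable tumour cells as positive. Staining will extend throughout the tumour, in the cytoplasm and variably in nuclei, with no negative knockout patches. Knockout cells may be somewhat dimmer, while host stroma and vessels remain largely negative. Measuring the HuD fraction requires a HuD-specific antibody validated on pure parental and knockout cells, an RNA probe within the deleted sequence, or an independent label marking the knockout population.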